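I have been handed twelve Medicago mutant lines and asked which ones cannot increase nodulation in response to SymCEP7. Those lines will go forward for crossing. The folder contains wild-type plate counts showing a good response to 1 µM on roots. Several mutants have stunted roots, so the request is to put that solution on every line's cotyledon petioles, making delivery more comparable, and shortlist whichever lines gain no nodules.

That rule would probably shortlist even the wild type. On petioles, 1 µM reduces and delays nodulation, 100 nM does nothing detectable, and promotion lies between 10 pM and 10 nM. Bypassing the root endodermis probably explains the greater sensitivity.

I will first run wild type against water in tenfold steps from 1 pM to 1 µM, expecting to screen at 10 nM. Dosing will begin by inoculation, since a day later may miss the response. I will call a line unresponsive only when wild type beside it gains nodules.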